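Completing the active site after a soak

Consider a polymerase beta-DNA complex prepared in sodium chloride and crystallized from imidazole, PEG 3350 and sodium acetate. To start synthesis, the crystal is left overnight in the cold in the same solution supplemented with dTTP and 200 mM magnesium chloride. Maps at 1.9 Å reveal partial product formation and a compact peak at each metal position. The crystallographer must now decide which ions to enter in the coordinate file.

The candidates follow from the solutions used. When a crystal has grown in concentrated calcium, that ion can occupy most of catalytic site A long after transfer to magnesium, regardless of product formation or exchange at site B. Such crystals call for a mixed calcium/magnesium model. Here, none of the solutions contained calcium, so the conventional assignment is appropriate.

Begin with magnesium in both positions. Refine the two occupancies and the product fraction independently, keeping each metal's B-factor comparable to those of its ligands, and confirm that different starting values converge. Then check that the difference map shows no excess scattering.

Next, examine the metal-oxygen distances under loose restraints. Six ligands at about 2.1 Å indicate magnesium. In this crystal, distances of 2.3-2.5 Å can reasonably be read as sodium, and intermediate values may reflect a mixture of the two. Peak height cannot distinguish these ions, because each has ten electrons.

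Accept the light ion that fits the geometry, and quote its occupancy as an estimate.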